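An enzyme chemist would naturally assume that a protein which stays on its carrier through washing is firmly fixed. Yet enzymes bound to zeolite particles by a peptide can still leach after mild crosslinking, probably because too few links form. The particles lose activity, although the missing enzyme is working in the liquid.

Microscopists meet something similar with aerogel implants. Thin slices survive cutting, then leave common adhesive slides during staining, possibly through poor contact. The hole suggests that the body absorbed the implant. In both cases, a bond that outlasts preparation fails later, and removal looks like destruction.

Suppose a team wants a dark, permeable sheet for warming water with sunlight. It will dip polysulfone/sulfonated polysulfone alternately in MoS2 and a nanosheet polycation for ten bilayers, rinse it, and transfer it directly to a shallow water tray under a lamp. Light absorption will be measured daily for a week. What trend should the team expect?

This coating has survived its rinses, as the enzyme survives washing, but it now faces prolonged immersion, as the slice faces staining baths. Such never-dried films can partly float off. Absorption may therefore fall, and the team could reject a useful absorber as bleached by the lamp.

Neither parallel supplies the cure, which for this membrane is a short spell of drying that probably tightens contact with the support. The team should give the rinsed sheet 10 minutes at 60 °C before it enters the tray. Complete drying would ruin the support's permeability, whereas this treatment costs around a fifth with a nanosheet polycation. Since its hold under illumination is untested, they should look for brown film in the water before attributing any fading to light.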